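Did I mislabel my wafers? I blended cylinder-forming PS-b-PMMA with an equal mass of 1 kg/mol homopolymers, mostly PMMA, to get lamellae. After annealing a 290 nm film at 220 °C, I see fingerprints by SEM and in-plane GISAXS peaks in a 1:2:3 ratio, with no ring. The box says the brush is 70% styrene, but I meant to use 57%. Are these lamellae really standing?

They probably are, and the label can be right. The 55–60% styrene rule describes neat lamellae and can mislead with this much short homopolymer. Those chains are thought to seek the substrate. Flat lamellae would block abundant PMMA homopolymer, while upright ones admit both kinds. On 70% styrene, expect mostly vertical lamellae, even at your thickness, whereas cylinder blends lie down so that PS covers the brush. Evidence beyond these conditions is lacking, and flat regions can hide behind the beamstop, so cleave the wafer and image the full depth.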